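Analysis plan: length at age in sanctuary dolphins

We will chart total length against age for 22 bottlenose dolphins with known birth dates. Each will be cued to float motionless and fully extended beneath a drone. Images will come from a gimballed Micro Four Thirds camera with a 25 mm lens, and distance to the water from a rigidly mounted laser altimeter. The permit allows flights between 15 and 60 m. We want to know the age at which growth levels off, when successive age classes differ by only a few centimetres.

Eligible images. The chart will use photographs taken from 40–50 m. Flying near the bottom of the permitted range would put more pixels on each animal, but for this equipment and posture it gives less precise lengths. Expected scatter is about 1% in the chosen band and 2–3% at 16 m, or roughly 3 cm versus 6–9 cm on a 3 m adult. The larger spread would further blur the plateau we want to locate. Whether it arises in the height readings or in the marking and processing of images, the higher flight is the better choice, and it sacrifices little if any average accuracy.

Preparation. We will calibrate the lens before fieldwork and photograph each dolphin vertically on several separate hovers. Frames showing a bent body or a hidden endpoint will be excluded.

Scale. Each frame will be matched by time to its laser range. The range will be multiplied by the cosine of the aircraft's tilt from vertical and adjusted for the camera's position relative to the laser. Spurious readings will be handled by smoothing the log. As this could make uncertainty appear too small, we will also report results from unsmoothed heights.

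Length. An observer unaware of the animal's age will count pixels from rostrum tip to fluke notch. Length will be L = n × p × H ÷ f, where n is that count, H is height in metres, and p and f are pixel pitch and calibrated focal length in millimetres.

Growth curve. Each dolphin will contribute one mean length, plotted with its standard error across hovers. We will fit an asymptotic growth curve and obtain intervals by resampling individuals.

The pilot will be instructed to hold 45 m, and any hover outside 40–50 m will be flown again.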